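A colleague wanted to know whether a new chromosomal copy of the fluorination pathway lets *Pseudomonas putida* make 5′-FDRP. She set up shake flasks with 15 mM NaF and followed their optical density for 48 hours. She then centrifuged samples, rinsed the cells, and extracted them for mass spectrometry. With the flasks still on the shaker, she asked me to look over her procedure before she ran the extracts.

Most people would start with the pellet, expecting a charged product to stay inside. Here that could make a working pathway look dead, because 5′-FDRP is likely to be mostly in the medium. Fluoride can damage membranes without visibly slowing growth, although export may also contribute. She should assay supernatant against submicromolar standards made in medium, alongside the rinse and extract. For each, she should multiply concentration by volume, divide by spike recovery, and scale to the same culture volume before adding. Evidence for this distribution is limited, and comparing her fractions will test it.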